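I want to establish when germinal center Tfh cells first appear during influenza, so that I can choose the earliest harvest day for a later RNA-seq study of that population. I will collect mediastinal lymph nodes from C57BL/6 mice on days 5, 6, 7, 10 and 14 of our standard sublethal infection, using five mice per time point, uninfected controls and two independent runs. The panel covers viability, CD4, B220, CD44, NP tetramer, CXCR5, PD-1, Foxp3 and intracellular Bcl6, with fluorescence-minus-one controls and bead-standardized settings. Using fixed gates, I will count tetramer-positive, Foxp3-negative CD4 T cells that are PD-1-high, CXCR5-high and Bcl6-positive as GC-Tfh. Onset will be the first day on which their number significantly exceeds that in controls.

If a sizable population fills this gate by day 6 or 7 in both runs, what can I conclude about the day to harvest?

A sizable population on day 6 or 7 in both runs would be hard to blame on technique. Bead standardization and fixed gates make drift unlikely, Foxp3 excludes follicular regulatory cells, and the tetramer ties the cells to this infection. Uninfected nodes will hold almost no NP-specific cells, though, so exceeding them is a low bar that early clonal expansion could clear.

The harder issue is what fills the gate. CD4 T cells raise Bcl6 and CXCR5 during priming and their first contacts with B cells at the follicle border, before any germinal center exists. PD-1 rises with recent antigen stimulation, which should be intense at this stage of influenza. Precursors could therefore meet every one of my criteria, though results differ between labs on whether PD-1-high, CXCR5-high cells appear before germinal centers do. Requiring high expression enriches for germinal center residents once the response is mature, but I can't assume it does so while those structures are still forming. My fluorescence-minus-one controls only define background, and a second run would reproduce the same misclassification.

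Nothing else in the panel settles this. B220 doesn't distinguish germinal center B cells, and dissociating the node destroys the information about position. Adding GL7 and Fas would show whether the B cell response had begun, but would still leave me guessing where the T cells were. That matters for the RNA-seq, because I could end up describing activation and proliferation in precursors as the early GC-Tfh program. I think that risk is substantial on day 6, still real on day 7, and much smaller by day 10.

So I could confidently conclude that NP-specific cells with a Tfh phenotype are present by day 6 or 7, but that alone wouldn't give me a harvest day. I'll add parallel mice on days 6, 7, 10 and 14 and stain node sections for IgD, GL7, Bcl6, CD4 and PD-1. I'll harvest on the earliest day when most mice have IgD-negative germinal centers containing PD-1-bright CD4 cells and the flow gate holds enough cells to sequence.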